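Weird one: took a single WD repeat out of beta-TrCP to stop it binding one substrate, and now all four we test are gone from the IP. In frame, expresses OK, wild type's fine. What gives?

You've most likely broken the whole propeller. The seven WD repeats fold into one closed ring, and each sequence repeat contributes to two neighbouring blades, so removing one usually wrecks the fold even when the protein expresses well. Substrates also share the same phosphodegron pocket on the top face, so there isn't a separate repeat for each.

What I'd do next depends on the goal:

- To lose just one interaction, keep beta-TrCP intact and mutate that substrate's degron. For a classic DSGxxS motif, change both serines to alanine, then confirm lost binding and a longer half-life in a cycloheximide chase.
- For a control that binds no substrates, use R474A in human beta-TrCP1, checking your isoform's numbering. It disrupts the pocket without removing part of the fold.
- If the change must be in beta-TrCP, use a structure or model to look for contacts unique to your substrate outside the shared pocket, and screen point mutants against all four. There may be no selective one.

For a quick check, blot your existing IP for Skp1. If it's there, the pulldown and F-box work, which localises the fault to the propeller. If it's missing too, check bait recovery and solubility. In the next IP, pretreat with 10 µM MG132 for four hours and include phosphatase inhibitors, since binding depends on degron phosphorylation.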